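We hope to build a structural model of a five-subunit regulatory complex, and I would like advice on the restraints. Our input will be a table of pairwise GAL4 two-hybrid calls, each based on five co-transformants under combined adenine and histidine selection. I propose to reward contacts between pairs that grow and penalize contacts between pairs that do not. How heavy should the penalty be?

Set it to zero for any pair backed by only five blank colonies. With this selection, the binding partners BEAF-32B and Pbro give a response in about 5–10% of co-transformants. Five picks miss rates like those roughly 60–75% of the time. Your penalties might therefore push apart subunits that touch.

Before modelling, identify the negatives that would change the architecture. For each, patch around 100 colonies one by one, alongside equally large sets of both empty-vector controls. Assess the excess over background with Fisher's exact test, and pick more when it is small and short of significance.

On finding a responding minority, first try rebuilding the table as responders out of 50–100 colonies per pair, requiring both growth and blue colour on selective X-α-Gal plates. Do not scale restraints by these fractions, which are not binding strengths. Mark zeros "not detected", with a 95% upper limit of about three divided by the colony count.

Reward infrequent positives once a fresh transformation and a pull-down support them, and leave thinly sampled negatives unrestrained.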